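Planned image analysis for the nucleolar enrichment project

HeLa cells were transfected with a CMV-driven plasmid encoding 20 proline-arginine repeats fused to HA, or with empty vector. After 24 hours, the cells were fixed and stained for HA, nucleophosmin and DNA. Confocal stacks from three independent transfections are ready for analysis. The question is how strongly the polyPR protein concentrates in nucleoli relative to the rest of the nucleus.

Outline nuclei and nucleoli using only the DNA and nucleophosmin channels, so that HA brightness cannot bias the boundaries. Subtract empty-vector background, divide mean nucleolar HA intensity by mean nucleoplasmic intensity in each expressing cell, and summarize by transfection.

Preliminary RNA and denatured-lysate assays matter when polyPR is long and made from an endogenous promoter, since both tag and repeat antibodies can then miss it in tissue. Twenty repeats driven by CMV give a short, overexpressed protein that is readily stained, so these stacks can be analyzed as they are.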